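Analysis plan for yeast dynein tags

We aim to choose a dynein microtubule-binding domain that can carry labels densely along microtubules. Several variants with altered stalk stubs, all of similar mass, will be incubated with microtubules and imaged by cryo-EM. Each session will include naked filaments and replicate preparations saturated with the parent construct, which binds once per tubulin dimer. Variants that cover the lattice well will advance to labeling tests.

Selection will rest on integrated density outside the microtubule wall. Altered stalks may change how firmly the domain sits, and ranking by the 80 Å layer line could eliminate flexible variants that coat perfectly well.

1. We will tally and omit damaged filaments, then align and sum the remaining segments irrespective of visible coating.

2. Sums will be averaged lengthwise and scaled to tubulin within groups sharing protofilament number and defocus.

3. Outer density, M, will be integrated across a zone that accommodates diffuse protein. Coverage will be C = (M − M_bare)/(M_saturated − M_bare).

4. The pass mark will follow from the spread of saturated replicates, with intervals bootstrapped by micrograph.

5. Summed power spectra will be assessed separately. Variants with ample density and a weak line will be classed as disordered and will advance, since labeling needs no high-resolution map.

6. Conflicting results and uncertain failures will go to co-sedimentation in identical buffer, with microtubule-free blanks.

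This score is untested for dynein, and small, mobile domains may be missed. We will first verify that it cleanly separates our controls.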